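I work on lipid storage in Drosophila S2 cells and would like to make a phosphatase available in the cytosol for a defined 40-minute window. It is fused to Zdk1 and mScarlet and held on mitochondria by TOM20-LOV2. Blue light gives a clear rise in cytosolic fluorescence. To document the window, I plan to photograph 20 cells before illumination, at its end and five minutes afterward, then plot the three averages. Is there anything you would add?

First find out whether your window closes. LOV2 returns to its dark state quickly, but the simple TOM20 fusion tends to clump, and cargo that leaves readily may fail to rebind. This concern comes from GEF-H1 in one human cell line, so your phosphatase in fly cells needs its own pilot.

Illuminate dimly for the full 40 minutes, then follow individual cells through at least half an hour of darkness. Read the minimum epifluorescence in an area without nucleus or dense mitochondria, and correct for bleaching. Calculate recovery as (lit − final)/(lit − baseline). Check that mScarlet reappears on mitochondria, and look for clumps. Keep the traces separate, because an average of 0.5 could mean that half the cells never switched off.

If recovery is complete, retain your construct and use the observed timing. Otherwise, try inserting moxBFP, bracketed by coiled-coil linkers, between TOM20 and LOV2. Photograph that tag last, as its excitation triggers release. Allow for about half still failing by recording at least 40 cells, and state how many you exclude.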